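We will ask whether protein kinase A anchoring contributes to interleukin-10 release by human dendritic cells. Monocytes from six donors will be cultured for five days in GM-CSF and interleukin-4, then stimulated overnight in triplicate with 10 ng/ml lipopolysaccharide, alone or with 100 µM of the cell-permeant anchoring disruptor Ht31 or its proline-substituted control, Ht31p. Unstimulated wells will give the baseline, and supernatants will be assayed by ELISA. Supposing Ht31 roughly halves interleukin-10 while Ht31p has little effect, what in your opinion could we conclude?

Picture one of your dendritic cells meeting peptide and lipopolysaccharide together. Receptor signalling begins within minutes, while the peptide enters and starts displacing protein kinase A from its anchors. Interleukin-10 is secreted over the following hours, so the cell is exposed during the period that matters, and the supernatant records its cumulative output. Any overnight loss of peptide would tend to understate the effect.

Could the cell be dying instead? Ht31 is an amphipathic helix, and 100 µM is a substantial dose. Ht31p controls for the peptide load, solvent and uptake modification, although its broken helix makes it an imperfect control for membrane damage. To explain your result, however, Ht31 alone would have to disable roughly half the cells early, or more if they died after secreting much of their cytokine. These are fairly robust, non-dividing cells receiving a survival signal from lipopolysaccharide, and the dose is at the upper end of customary use. Selective killing on that scale is the less likely explanation, and a viability stain on the cells left after harvesting would readily reveal it.

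With a consistent effect across donors, you could reasonably conclude that protein kinase A anchoring contributes to lipopolysaccharide-induced interleukin-10 release. The result would not identify the anchoring protein, or distinguish a direct effect on interleukin-10 production from one through an autocrine mediator. The remaining half could reflect either incomplete disruption or anchoring-independent release.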